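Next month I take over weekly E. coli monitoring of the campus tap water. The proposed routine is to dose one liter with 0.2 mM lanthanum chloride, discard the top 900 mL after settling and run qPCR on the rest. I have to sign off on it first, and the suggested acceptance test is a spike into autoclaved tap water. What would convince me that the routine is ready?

An autoclaved spike won't convince me, since it could pass while real samples get no enrichment. I need fresh campus water, spiked at 10⁶ CFU per liter, with two liters given 20 mM sodium bicarbonate ahead of the lanthanum and two given none. I'll calculate the floc's share from qPCR concentration times volume in both phases. Bicarbonate can bring E. coli to around 80% or better, but some supplies don't need it. If lanthanum alone clears 60%, I'll sign off unchanged. If bicarbonate clearly lifts capture from about 10%, I'll write it in.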